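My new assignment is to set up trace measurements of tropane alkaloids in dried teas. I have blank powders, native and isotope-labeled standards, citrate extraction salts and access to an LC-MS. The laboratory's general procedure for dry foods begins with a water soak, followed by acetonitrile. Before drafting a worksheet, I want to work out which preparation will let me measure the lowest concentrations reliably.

Each peak comes from alkaloid that leaves the powder, enters the liquid I keep, survives cleanup and ionizes. The second stage worries me. Citrate QuEChERS runs near pH 5 to 5.5, well below the pKa values of atropine and scopolamine. Soaking supplies an aqueous phase for their cations, which is the likely reason it lowers the signal so much.

My default will therefore be dry powder, 2.5 g, shaken with labeled standards in 20 mL of acetonitrile for 30 minutes. Salts, sorbent cleanup and concentration follow.

I mustn't judge this by corrected recovery, since the labels disappear along with the analytes. For soaked and unsoaked blanks at the same acetonitrile volume, I'll calculate two ratios from uncorrected areas. Early spike over final-extract spike measures recovery, and final-extract spike over solvent standard measures the matrix effect. I'll adopt soaking only if it wins there.

Little is established beyond spiked green tea. Each tea type needs checking, and I'll see whether naturally contaminated material gives the same answer with acidified aqueous methanol.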